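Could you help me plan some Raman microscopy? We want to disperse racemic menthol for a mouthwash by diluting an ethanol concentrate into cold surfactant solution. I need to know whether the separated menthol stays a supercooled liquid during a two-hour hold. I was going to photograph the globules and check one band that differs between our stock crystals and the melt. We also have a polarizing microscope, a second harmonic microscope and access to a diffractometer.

A Raman band reports a molecule's local surroundings, and different phases can put it in the same place. One crystal form of (S)-ibuprofen, found in dried precipitate, shares its marker with the melt. A photograph records only an outline, and round particles of that drug can contain crystals. I suspect they start as droplets and crystallize from within. I would check your menthol for both problems.

1. Take wet samples just after dilution and at two hours, keeping them at the hold temperature. Collect any surface layer or deposit separately.

2. Compare each globule's complete spectrum with the melt and stock crystals. Include 2850–3100 cm⁻¹, using a blank to account for ethanol and surfactant.

3. Turn those same globules between crossed polarizers. Choose this over second harmonic imaging, which misses the centrosymmetric crystals that many racemates form.

4. If you see birefringence, or new or sharpened peaks, set the single band aside and confirm by diffraction.

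Accept the two-hour hold only if both early and late globules match the melt throughout and show no order.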